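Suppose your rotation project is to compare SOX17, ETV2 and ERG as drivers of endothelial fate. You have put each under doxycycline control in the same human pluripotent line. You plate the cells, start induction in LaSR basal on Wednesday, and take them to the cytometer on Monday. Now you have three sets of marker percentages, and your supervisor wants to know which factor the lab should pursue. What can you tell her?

You can tell her only how they behave in one condition, and two changes could overturn that order. Sparse replating can move SOX17 from a few percent VE-cadherin-positive to around four cells in ten. Plain DMEM/F12 can move ETV2 from about three converted cells in ten to more than nine, without any passage. So you test both changes on every factor.

Start induction at about 10% confluence, with near-confluent wells for comparison, because ETV2 can do very well when crowded. Run LaSR basal, mTeSR and plain DMEM/F12, holding growth factors and maintenance medium fixed. I do mean plain, since insulin lowers ETV2 conversion.

On day 2, lift cells from each medium with Accutase. Put them on laminin-511 fragment at about 18,000 per square centimeter, with 5 µM Y-27632 and continued doxycycline. Bracket that density, and keep undisturbed and uninduced wells.

Now you can refine. Compare three, four and five days of induction in replated cells, expecting a smaller gain. Titrate doxycycline, remembering that SOX17 needs at least 500 ng/mL for its best conversion. Next, supply missing markers. With SOX17, FGF2 at 25 ng/mL from day 2 mainly raises CD31, which VEGF and EGF barely do. Don't count on it to rescue unpassaged wells. Then compare maintenance media, where E8 can outperform TeSR.

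Read VE-cadherin, CD34 and CD31 separately, and count your cells. Multiply the positive fraction by the cells harvested, then divide by the product of starting cells and the fraction of the day 2 suspension replated. That is your yield per starting cell. Confirm hits in another line, and check acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α.

Our knowledge of replating comes mostly from one SOX17 line, and its mechanism is unsettled, so let your paired wells decide. If an expressed factor stays low across media, densities and durations, you may drop it.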